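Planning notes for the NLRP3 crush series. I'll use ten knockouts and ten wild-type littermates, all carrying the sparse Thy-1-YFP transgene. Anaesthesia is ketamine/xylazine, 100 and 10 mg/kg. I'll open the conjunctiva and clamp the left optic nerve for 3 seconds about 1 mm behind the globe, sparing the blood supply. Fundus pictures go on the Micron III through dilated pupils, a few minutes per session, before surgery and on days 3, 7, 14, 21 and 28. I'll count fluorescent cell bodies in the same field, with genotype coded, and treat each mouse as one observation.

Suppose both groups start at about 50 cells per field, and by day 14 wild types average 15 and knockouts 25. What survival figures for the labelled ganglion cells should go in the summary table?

The table should show day 14 survival of labelled ganglion cells as 30% for wild types and 50% for knockouts. These come from 15/50 and 25/50, and correspond to losses of 70% and 50%. The knockout advantage is 20 percentage points, or about 1.7 times as many cells retained.

For the final entries, I will divide each mouse's day 14 count by its own preoperative count, then give the group mean and 95% confidence interval with n = 10. Those means may differ slightly from the ratios of the group averages. Whether the difference is statistically convincing will depend on the spread among mice, and the full time course belongs in a repeated-measures analysis.

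The point worth weighing is whether a vanished fluorescent cell is really a lost cell, since injured ganglion cells turn down Thy-1 expression. YFP is fairly stable, however, and the sparsely labelled cell bodies are bright and individually resolvable. By two weeks after a crush close to the globe, extensive death is expected, and a 70% loss in wild types fits that course. Both genotypes carry the same reporter, so dimming would have to differ substantially between them, in cells that stay alive, to create this gap. Nothing here points that way. Following the same field with genotype coded also keeps differences in starting density and scoring expectations out of the comparison.

The column heading will be “YFP-labelled ganglion cells surviving at day 14 (% of baseline)”, with wild type entered as 30% and NLRP3 knockout as 50%.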